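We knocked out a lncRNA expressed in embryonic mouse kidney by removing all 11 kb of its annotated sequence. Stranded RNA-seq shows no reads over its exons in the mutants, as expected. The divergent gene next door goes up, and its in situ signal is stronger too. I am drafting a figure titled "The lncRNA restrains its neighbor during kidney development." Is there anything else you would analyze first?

That title could mistake a mutant-only transcript for lost repression. An unannotated promoter may survive while its termination signal is deleted, sending RNA into even a divergent neighbor and raising both counts and staining. Empty exons cannot exclude this.

Plot uniquely mapped kidney reads separately by strand, through both flanking genes, in both genotypes. Magnify weak intergenic coverage. Look for RNA that normally ends within the deleted segment but now reaches the neighbor. If it appears, describe an effect of this allele and leave normal function open. Reinserting a terminator would test causation.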